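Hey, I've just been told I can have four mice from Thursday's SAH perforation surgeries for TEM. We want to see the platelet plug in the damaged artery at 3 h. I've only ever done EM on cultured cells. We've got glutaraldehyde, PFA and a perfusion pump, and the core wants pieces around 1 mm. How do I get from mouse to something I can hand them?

Fix by perfusion, then cut out the whole intracranial internal carotid with its clot and underlying brain attached. The puncture often seems to lie just inside the skull, especially in C57Bl/6 mice, so sampling only the bifurcation could miss it.

1. Prepare fresh 2.5% glutaraldehyde and 2% PFA in 0.1 M cacodylate or phosphate buffer, as the core prefers.
2. At 3 h, under deep anesthesia in a hood, perfuse transcardially with buffer briefly, then 30 to 50 mL fixative at about 5 mL/min.
3. Remove the skullcap and immerse overnight at 4°C.
4. Under a dissecting scope, ease the brain up, cutting the carotids flush with the bone rather than pulling. Save the skull base in case the plug stays there.
5. Photograph the artery and cut ordered 1 mm blocks from its cut end to beyond the bifurcation, keeping them wet. Don't clean off the clot.
6. Deliver in cold buffer with an orientation sketch, requesting toluidine blue semithins from the skull end to find the plug.

Practice on a fresh carcass before Thursday, because the plug detaches easily. Have the surgeon perforate it and leave the filament in to show the site.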